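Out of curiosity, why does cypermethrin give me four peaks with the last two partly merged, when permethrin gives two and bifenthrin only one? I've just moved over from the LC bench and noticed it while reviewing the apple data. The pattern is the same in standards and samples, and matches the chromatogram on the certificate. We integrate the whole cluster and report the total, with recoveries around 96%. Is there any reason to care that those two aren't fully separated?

No, the overlap doesn't matter when you report the total. Your pattern is normal for cypermethrin, and with a matching certificate and 96% recovery there is nothing to fix.

The peaks are stereoisomers. An ordinary GC column can separate diastereomers but not mirror images, so each peak contains one pair of enantiomers.

- Cypermethrin has three stereocentres, giving eight isomers in four pairs. Two pairs are cis and two are trans, and the last two peaks commonly overlap on a 5% phenyl column.
- Permethrin has two stereocentres, giving four isomers that appear as one cis peak and one trans peak.
- Bifenthrin also has two stereocentres, but it is manufactured as essentially a single cis pair, so you see one peak.

The same isomers are present in LC, but a short reversed-phase gradient often merges them.

The usual residue definition for cypermethrin is the sum of isomers, so integrating the cluster the same way in standards and samples measures what you need. Resolution would only matter if you had to report something like alpha-cypermethrin separately, which would call for its own standard and probably a slower oven ramp.

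When reviewing data, check that the integration window still catches all four peaks after a column trim. You may also meet a real residue with different proportions, because growers can use enriched products such as alpha- or zeta-cypermethrin. You would still integrate the whole cluster for the total.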